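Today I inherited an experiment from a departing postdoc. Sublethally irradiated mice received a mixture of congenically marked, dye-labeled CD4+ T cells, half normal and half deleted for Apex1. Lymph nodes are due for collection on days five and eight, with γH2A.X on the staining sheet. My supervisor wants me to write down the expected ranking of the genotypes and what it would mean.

What generates this signal? Breaks and stressed forks do, and healthy cycling T cells give plenty of it. Without Apex1, abasic sites go uncut and fewer cells keep cycling. So although my instinct says the mutant should be brighter, I am writing down wild-type above knockout. Dimness will tell me little about lesion load. For that I will run an aldehyde-reactive probe on day-five sorted cells, alongside cleaved caspase-3, expecting knockouts to be higher for both. Other groups' findings vary, so I will verify my ranking within each mouse at equal division numbers.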